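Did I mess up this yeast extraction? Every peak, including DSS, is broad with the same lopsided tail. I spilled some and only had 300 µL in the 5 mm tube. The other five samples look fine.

Your extraction is almost certainly fine. The same lopsided tail on every peak, including DSS, means the magnetic field is uneven across the sample, and the low volume explains that. In a standard 5 mm tube, 300 µL gives a column only a little over 2 cm tall, so its ends sit close to the detection region and distort the field more than the shims can easily correct.

I'd top it up and run it again:

1. Bring it to the same volume as the other five, usually 550 to 600 µL, with the same deuterated buffer so that pH and salt still match. Use buffer without DSS if you can, and record how much you add.
2. Mix well, get all the liquid back to the bottom, and check for bubbles or particles. If it is cloudy, spin it in a microcentrifuge tube for five minutes and reload the supernatant.
3. Set the tube with the depth gauge and give it about five minutes in the magnet to reach temperature.
4. Load the shims from one of the good samples, since the current ones may be far off, then lock, tune and shim again.
5. Check DSS with a few scans before the full run. It should be symmetrical and about as narrow as in the others, typically around 1 Hz without line broadening. If it still tails, try a fresh tube.

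Diluting to 600 µL halves the concentration, so use about four times the scans to match the other samples' signal-to-noise. If the extract is already very weak, transfer it undiluted to a solvent-matched Shigemi tube, which suits 300 µL, or put about 180 µL in a 3 mm tube.

You can still quantify it. If DSS was mixed in before the spill, you lost standard and metabolites in proportion, so their ratios hold, provided you account for any DSS in the top-up. If it went in afterwards, correct for the fraction lost or compare relative values.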